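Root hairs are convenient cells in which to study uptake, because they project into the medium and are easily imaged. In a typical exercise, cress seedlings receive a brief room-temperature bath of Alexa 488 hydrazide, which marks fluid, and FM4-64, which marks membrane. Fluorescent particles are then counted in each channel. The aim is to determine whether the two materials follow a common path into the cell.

A quick count may assign a large share of endosomes to a fluid-only pathway that does not exist. Walls can retain dyes according to charge and size, so early vesicles may form before both tracers are plentiful at the membrane.

The remedy is to let diffusion finish before endocytosis resumes. Chill the seedlings for ten minutes, then apply 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for 45 minutes on ice. Both must be present throughout. Wash in ice-cold medium, verify that the cytoplasm lacks puncta, and return to room temperature for about 40 minutes. Co-occurrence per cell equals double-labelled puncta divided by all Alexa-positive puncta.

Compare this value with warm loading followed by an equal chase. A mismatch that largely vanishes is probably due to staining or detection. One that remains calls for longer cold loading, until overlap plateaus, and a check of detection limits.

Support for this procedure is limited and comes from Chara, and it does not exclude some sorting. For root hairs, determine the loading time and confirm that streaming resumes.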